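Certain yeast reporters are meant to count DNA breaks repaired by annealing: repair rebuilds a nutritional gene, so the colony grows on selective plates. I read that mutants can carry the correct product and still not grow, for reasons unknown. Sequencing reveals them.

Phage spot tests have a similar gap. A plaque takes many rounds of infection spreading through agar, so a bacterium that yields progeny in broth can be listed as a non-host. Both methods demand something beyond the event being counted.

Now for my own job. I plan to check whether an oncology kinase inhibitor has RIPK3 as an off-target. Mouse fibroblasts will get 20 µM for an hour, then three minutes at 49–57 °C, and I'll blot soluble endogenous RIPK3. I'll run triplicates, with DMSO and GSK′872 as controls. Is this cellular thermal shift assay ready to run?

My question is about binding, but my signal also requires a change in heat resistance. Whatever achieves the first without the second gets counted as nothing. Bound RIPK3 is my repaired gene or phage progeny, and the shifted curve is my colony or plaque. I could wrongly clear the drug.

The analogy only raises the doubt, but there is a known fact too: GSK′872 binds and inhibits purified RIPK3, yet leaves the cellular curve on top of vehicle. Nobody knows why. As written, I have no working positive control.

I'll order recombinant mouse kinase domain and melt 6–12 µg in 25 µl with SYPRO Orange, titrating the drug threefold down from 30 µM, then confirm with a kinase assay. I'll call it a probable non-binder only if it neither shifts nor inhibits the protein while GSK′872 does both.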